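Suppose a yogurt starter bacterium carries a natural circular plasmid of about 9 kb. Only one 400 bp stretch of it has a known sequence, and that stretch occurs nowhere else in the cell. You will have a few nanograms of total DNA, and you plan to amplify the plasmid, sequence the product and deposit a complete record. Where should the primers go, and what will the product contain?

Point the primers toward each other, at non-overlapping sites with 5′ ends about 130 bp apart, and amplify with PrimeSTAR GXL.

To see why, take a circle of length L. Outward primers with a gap g between them yield L − g. The gap is lost, and both binding sites read as the oligos you ordered.

Now number the bases from an inward forward primer. A product can end at the reverse site, at 130, or at that same site one lap later, at L + 130. The second product therefore has no gap, and holds each site once as primer and once internally. Geometry only permits this product, but on 8–11 kb circles GXL does make it alongside the short one. Why the short one doesn't take over is unknown.

Internal copies haven't been shown to retain primer-mismatching variants, so confirm important bases there independently.

Run both orientations on a dilution series. If the inward pair gives a band near 9 kb, gel-purify it, sequence it, assemble de novo and merge the contigs into one circle.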